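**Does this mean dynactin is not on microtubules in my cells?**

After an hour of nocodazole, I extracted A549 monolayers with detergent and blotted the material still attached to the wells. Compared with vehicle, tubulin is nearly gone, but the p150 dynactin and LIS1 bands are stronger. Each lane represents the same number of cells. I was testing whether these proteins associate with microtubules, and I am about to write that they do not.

**Best answer:** That conclusion would mistake relocation for lack of binding. Nuclei stay in your wells too, so each band's change equals gain on other retained structures minus loss from microtubules. Nocodazole can raise residual dynein, dynactin, BICD2 and LIS1, apparently by sending them to the detergent-resistant nuclear envelope. This is partly inferred for dynactin and may depend on cell type, so stain with and without drug, before and after extraction, looking first at the nuclear rim. Confirm microtubule loss with tubulin and MAP4, and never normalise to dynein or its partners.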